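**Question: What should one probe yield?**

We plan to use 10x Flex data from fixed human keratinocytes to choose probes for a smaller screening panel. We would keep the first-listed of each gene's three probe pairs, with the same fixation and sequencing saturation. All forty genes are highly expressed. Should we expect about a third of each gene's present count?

**Best answer**

Sparse transcripts are the usual worry with small panels, but yours are abundant.

I'd question the division by three, which treats detectors of different sequences as interchangeable. Recovery often depends on sequence, and a healthy total can conceal members that contribute almost nothing. Bacterial genomes assembled from short unpaired reads can look nearly full length while lacking many of their transfer RNA genes, because those sit in repeats. Extra depth doesn't bring them back.

Your gene total is similarly uninformative about its parts. Wherever the first-listed probe is weak, a third will be a large overestimate, and you could lose a good marker.

Flex probes for one gene can differ over a hundredfold, for reasons still untested, so expect anything from almost none of the count to almost all. Open the raw probe-by-barcode matrix, keep real cells, and calculate each probe's mean, including zeros. Dividing by the sum of that gene's means gives the share to expect. Consider excluding probes below a fifth of their gene's best, and confirm that your choice marks the expected cells.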